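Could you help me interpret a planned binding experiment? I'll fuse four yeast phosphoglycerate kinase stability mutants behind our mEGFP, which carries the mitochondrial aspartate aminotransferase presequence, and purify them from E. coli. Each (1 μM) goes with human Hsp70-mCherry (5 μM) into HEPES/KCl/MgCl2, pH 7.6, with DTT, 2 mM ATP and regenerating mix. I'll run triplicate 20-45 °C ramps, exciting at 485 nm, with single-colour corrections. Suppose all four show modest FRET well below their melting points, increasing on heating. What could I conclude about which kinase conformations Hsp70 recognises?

My first thought is that FRET below the melting point might mean Hsp70 recognises near-native or transiently opened kinase. But that assumes the kinase is the only thing it can bind, so I need to look at what else the fusion contains.

The mitochondrial aspartate aminotransferase presequence worries me. It is an exposed stretch of hydrophobic and basic residues, and an established Hsp70 ligand. E. coli lacks the mitochondrial processing peptidase, so I expect it to remain on the purified protein. With 5 μM Hsp70 and a roughly micromolar affinity during ATP cycling, appreciable occupancy is plausible, and it would put mCherry right beside the donor. That could account for all of a modest signal.

Would it cancel? Single-colour corrections remove bleed-through and direct acceptor excitation, but this is real FRET that appears only when both proteins are present. Agreement among the four mutants doesn't help, because all four carry the same presequence. I can't treat it as a constant baseline either, since warming changes Hsp70's ATP turnover and peptide binding, and could raise the signal without any change in the kinase.

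I also wonder about the fluorophores dimming unequally on heating. Single-colour ramps should handle that, provided the corrections are made at each temperature.

So I couldn't conclude which kinase conformations Hsp70 recognises from this result. My likeliest reading of the low-temperature FRET is presequence binding, while the rise could include binding to unfolding kinase. I would remake the fusions without the presequence and run mEGFP alone, with and without it, through the same ramps. If a signal survives above the tag-only control, is competed by an unlabelled Hsp70-binding peptide, and shifts with each mutant's melting point, I would then attribute it to sites exposed by kinase unfolding. Even below the melting point, that could reflect capture of a small unfolded population.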